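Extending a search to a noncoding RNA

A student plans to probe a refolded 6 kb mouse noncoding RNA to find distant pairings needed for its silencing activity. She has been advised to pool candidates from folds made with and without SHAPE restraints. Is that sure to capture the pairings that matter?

No. In refolded, protein-free plant viral RNA, restrained folds and their suboptimals omit some functional pairings, partly because these are largely unformed in the sample. Adding an unrestrained fold gives only partial recovery, a benefit supported by one known pairing. In mouse RNA, omissions should be treated as possible, and the extra computation is cheap. She should run both folds with otherwise equal settings and no distance limit, pool the long-range helices of the two optima, reactive strands included, and test each for loss of silencing on disruption and rescue by compensatory mutation.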